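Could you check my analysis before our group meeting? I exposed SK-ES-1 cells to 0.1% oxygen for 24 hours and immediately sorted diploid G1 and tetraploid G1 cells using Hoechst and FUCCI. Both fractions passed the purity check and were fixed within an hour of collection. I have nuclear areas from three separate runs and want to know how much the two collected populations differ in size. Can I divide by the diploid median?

Yes, use the diploid median from each run. Hypoxia-exposed diploids become a doubtful reference when they are grown for further passages, because their nuclei can enlarge toward tetraploid size. Yours were fixed within an hour, so they had no opportunity to drift, and your question concerns the populations as collected.

Calculate tetraploid median area divided by diploid median area for each run, and present the three ratios. To show the spread, plot log2(area / diploid median) for both fractions on shared bins.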